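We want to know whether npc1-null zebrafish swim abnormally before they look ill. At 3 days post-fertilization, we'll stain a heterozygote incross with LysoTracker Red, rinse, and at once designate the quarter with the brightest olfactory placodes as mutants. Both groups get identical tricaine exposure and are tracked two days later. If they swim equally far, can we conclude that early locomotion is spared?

Anesthetic aftereffects would be most people's worry, but your groups are matched for exposure. The weaker link is classifying animals by a tracer before any have had time to shed it. Where uptake is shared and clearance differs, an early ranking largely reflects incidental variation in loading.

Just after staining, npc1 mutants have only a slight lead in brightness. Your top quarter could therefore include many siblings, with the displaced mutants among the controls. Two mixed groups can swim alike despite a real defect, so you couldn't call locomotion spared.

To make that result interpretable, define mutants as the larvae that retain the dye, which they probably do because of their enlarged lysosomes. After an hour at 1 µM and three rinses, give them two hours in plain egg water, dark and at 28.5°C. Make sure that known wild types have dimmed, then choose those whose placodes are still bright, without forcing the count to a quarter.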